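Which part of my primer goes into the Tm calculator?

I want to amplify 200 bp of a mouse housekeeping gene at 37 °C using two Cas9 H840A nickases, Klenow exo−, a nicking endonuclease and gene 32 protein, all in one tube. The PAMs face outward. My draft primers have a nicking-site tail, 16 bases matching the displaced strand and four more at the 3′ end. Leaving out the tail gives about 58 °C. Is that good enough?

Scoring all 20 matching bases is the usual habit, but it counts 16 that are unavailable when you most need them. The polymerase coming from one site seems to stall against the Cas9 sitting on the other. Its product stops at that protospacer's inner edge, so your second primer has just four bases to pair with. Gene 32 protein makes that contact weaker still. You may get linear copying, but you should not expect exponential growth.

Paste in only the 3′ overhang, meaning the bases beyond the protospacer's PAM-distal end. Keep adding template-matched bases toward the other site until this piece alone gives a nearest-neighbor Tm above 50 °C. Do this for both primers. It usually takes 15–25 bases, making roughly 30–40 target-binding bases in all. Leave the 16 flap-binding bases alone, since their Tm matters little.

The stall is an inference and the cutoff is a working rule. You can check the design by running short and long versions side by side, each with a no-Cas9 control.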